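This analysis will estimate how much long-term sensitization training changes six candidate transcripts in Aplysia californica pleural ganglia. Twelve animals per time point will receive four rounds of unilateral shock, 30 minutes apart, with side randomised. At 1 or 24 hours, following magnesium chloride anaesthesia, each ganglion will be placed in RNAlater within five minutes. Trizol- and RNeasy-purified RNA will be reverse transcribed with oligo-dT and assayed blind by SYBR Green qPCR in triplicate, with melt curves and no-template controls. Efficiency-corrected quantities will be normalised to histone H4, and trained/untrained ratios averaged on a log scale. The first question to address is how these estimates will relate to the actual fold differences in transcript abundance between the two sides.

Your two ganglia share an animal, an anaesthetic and a processing method, so most errors should divide out. The one that would pass straight into all six ratios is a training effect on histone H4: a 20% rise on the trained side would turn a true twofold induction into about 1.67-fold. However, these ganglia are dominated by postmitotic neurons, and shock to the body wall gives little reason to expect a large, one-sided change in H4. Comparing its Cq between sides at equal RNA input, ideally alongside a second reference, would check this cheaply.

I also considered oligo-dT priming, since replication-dependent histone messages generally lack poly(A) tails, and neuronal activity can lengthen the tails of some other transcripts. Poor capture of H4 cancels provided the captured fraction is similar on both sides and amplifies comfortably within range. Tail lengthening would matter mainly if much of a target began with tails too short to prime, which is unlikely to be a general problem. Neither effect is likely to rival a twofold induction.

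I would expect your estimates to track the actual fold differences without substantial systematic bias, with log averaging giving the geometric mean ratio at each time point. Differences of only 10–20% deserve more caution, because small reference shifts could produce them. The ratios describe whole ganglia, so changes confined to sensory neurons will be larger within those cells, and any response shared by both sides will not appear. Neither point compromises the side-to-side comparison you want.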